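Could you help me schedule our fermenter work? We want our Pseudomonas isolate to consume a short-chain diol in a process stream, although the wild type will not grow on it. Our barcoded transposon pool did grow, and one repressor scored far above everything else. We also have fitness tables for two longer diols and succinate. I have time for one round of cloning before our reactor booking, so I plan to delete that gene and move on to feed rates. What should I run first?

Deleting only the winner is customary, but it could leave you with almost nothing growing in the reactor. Even slow mutants score enormously against stalled competitors, and another repressor may still block part of the pathway. Look among the modestly enriched regulators for one that scores strongly on the longer diols, is neutral on succinate, and adjoins a complementary catabolic operon. Spend your cloning round on both singles and the double, since the partner may help only in combination. Such pairing has little precedent, so compare them with wild type in flasks before setting feeds, keeping a single if it does equally well.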